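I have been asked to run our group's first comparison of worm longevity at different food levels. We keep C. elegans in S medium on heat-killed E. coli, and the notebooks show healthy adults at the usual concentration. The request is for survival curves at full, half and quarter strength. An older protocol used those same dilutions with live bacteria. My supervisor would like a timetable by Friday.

The natural first move is to copy the old protocol, put L1s into all three concentrations, and allow some extra growing time. But live food has a margin perhaps tens of times over what larvae need. Heated food may have almost none, probably because nutrients are destroyed. Even my half-strength flask could end up full of dauers, and following its few adults would mean studying a selected minority.

Our question concerns adults, so I will grow a single population at full strength, wash the young adults, and only then make the three groups. I will hold heating, storage and crowding steady, and check maturity before the first count.

If my supervisor wants lifelong restriction, the timetable must wait for a pilot. Little evidence pins down the threshold, so I would test our batch at 200, 100, 75, 50 and 25 percent alongside live equivalents, score adults daily for a week, and check suspected dauers for survival in 1 percent SDS. Only levels where virtually everyone matures would go forward, and new batches would need retesting.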